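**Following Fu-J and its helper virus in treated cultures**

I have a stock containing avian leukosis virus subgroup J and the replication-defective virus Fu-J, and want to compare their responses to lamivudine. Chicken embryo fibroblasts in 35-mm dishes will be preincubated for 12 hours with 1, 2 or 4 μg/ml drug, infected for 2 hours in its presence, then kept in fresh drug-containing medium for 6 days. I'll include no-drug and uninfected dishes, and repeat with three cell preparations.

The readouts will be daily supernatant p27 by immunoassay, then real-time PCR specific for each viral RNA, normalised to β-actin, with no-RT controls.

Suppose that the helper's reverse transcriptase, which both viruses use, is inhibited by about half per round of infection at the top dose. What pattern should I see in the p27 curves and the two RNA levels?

I start with the number of rounds. A retroviral cycle takes roughly one to two days, so six days allows about three to five. Halving each round could then compound to roughly an 8- to 30-fold difference, provided that the virus keeps finding new cells. Lamivudine blocks new infection without stopping expression from established proviruses, so it should slow the spread while still allowing p27 to rise.

My main concern is running out of targets, since a dish holds only about a million cells. If the control spreads fivefold per round and the treated culture 2.5-fold, going from 0.1% infected to nearly all takes roughly four rounds versus seven or eight, and the gap survives to day 6. Starting at 10%, both would fill within about three rounds and converge. Confluence will also slow new infection, which tends to preserve whatever gap has formed. I expect some compression, but losing the effect would take a heavy inoculum or very fast spread, and the daily p27 readings would reveal that as a shared plateau.

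I also wonder whether the two RNAs must fall equally. Fu-J needs a helper in the same cell to spread, which could make it fall further, while growth of Fu-J-transformed cells could maintain its RNA without reverse transcription. These effects could shift the ratio severalfold, but are unlikely to reverse the direction for either virus.

I would expect p27, which mainly follows the helper, to start low everywhere and then rise later and more slowly with increasing dose, with uninfected dishes at background. Both RNAs should fall with dose, broadly in parallel, probably by severalfold to roughly tenfold at 4 μg/ml. If the p27 curves meet before day 6, I would harvest earlier or dilute the stock. A modest difference between the two RNAs would not indicate different drug sensitivities, since they depend on the same enzyme.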